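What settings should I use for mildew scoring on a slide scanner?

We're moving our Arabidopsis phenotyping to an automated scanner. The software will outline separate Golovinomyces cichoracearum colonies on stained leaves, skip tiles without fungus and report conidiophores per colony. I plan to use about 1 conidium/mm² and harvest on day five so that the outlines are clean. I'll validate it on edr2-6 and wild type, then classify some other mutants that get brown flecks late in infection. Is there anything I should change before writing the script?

Change the inoculation and harvest first, because they matter more than any scanner setting. After sparse inoculation, fungal growth on edr2-6 looks like that on wild type through day five, so flawless software could label your resistant control susceptible. A week after heavy inoculation, the mutant has only about 20% of the wild-type number of conidiophores per leaf area.

Lesion timing is the likely explanation. The fungus depends on living tissue, and edr2-6 lesions show around day four after a heavy dose but around day seven after a sparse one.

I would set up the run like this.

1. Inoculate three-week-old mutant and wild-type plants together at about 100 conidia/mm². Put agar-coated coverslips between the pots and count the spores on them to confirm the density.

2. Harvest on day seven and stain with trypan blue.

3. Have the script choose tiles at random within the leaf outline. Five tiles of 0.16 mm² on each of ten or more leaves per genotype is a workable sample.

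4. Remove the rule that skips tiles without fungus, and keep necrotic tiles too. Those areas are part of the leaf, and dropping them biases the result.

5. Count mature conidiophores and divide by the area sampled, which is 0.8 mm² per leaf with those settings. Leave colony outlining off, since overlapping colonies can't be scored individually.

6. Divide the mutant's mean by the wild-type mean.

For your other mutants, this dose and day are only starting points, as the benefit seen in edr2-6 may not carry over. Run your sparse, day-five, per-colony assay alongside, using one batch of plants and spores. A clearly smaller mutant-to-wild-type ratio in the heavy, late run tells you that it is picking up resistance the original misses.

Write the script with both modes, and require the day-seven area count before it labels any late-flecking line susceptible.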